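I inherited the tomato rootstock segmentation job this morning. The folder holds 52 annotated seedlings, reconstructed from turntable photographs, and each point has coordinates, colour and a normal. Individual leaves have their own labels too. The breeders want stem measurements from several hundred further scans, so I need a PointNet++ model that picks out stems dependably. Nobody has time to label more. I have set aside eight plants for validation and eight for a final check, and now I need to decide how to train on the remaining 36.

With so few plants, I expect overfitting. My instinct is to jitter points by less than a stem's width, but that could be ten times too weak. Displacements of 4-11% of plant height can be worth some 15 points of stem F1, even though the seedlings turn into fuzz. Presumably the network gives up memorising locations and leans on other features, though that is conjecture.

I will bring every plant to height one, calculate normals and store them. My loader will draw new, independent Gaussian noise for each coordinate whenever it fetches a training plant, with clipping switched off. Colours, normals and labels will pass straight through, and evaluation plants will get no noise.

My standard deviations will be 0, 0.02, 0.04, 0.08 and 0.12, with several seeds apiece. I must not drop one because its preview looks absurd. If validation stem F1 is still improving at 0.12, I will keep going, then settle inside the flat region. The class average would hide much of the change, and I will count two or three points as a tie. I also want held-out loss to stop drifting upwards before I open the final eight plants.

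After that, I will test spinning plants about the vertical and resampling points every batch, which both promise more than shifts, tilts or rescaling. The leaf labels let me rotate leaves up to 135° about the vertical through their bases. I can also exchange about half the leaves within a cultivar, matching rank on the stem, base and direction. Anything involving resampling must beat resampling by itself.

This all rests on little evidence, and combining methods or stopping early may reduce the gains. If we ever use bare coordinates or derive normals from noisy points, strong jitter could backfire, so the small values stay in my sweep.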